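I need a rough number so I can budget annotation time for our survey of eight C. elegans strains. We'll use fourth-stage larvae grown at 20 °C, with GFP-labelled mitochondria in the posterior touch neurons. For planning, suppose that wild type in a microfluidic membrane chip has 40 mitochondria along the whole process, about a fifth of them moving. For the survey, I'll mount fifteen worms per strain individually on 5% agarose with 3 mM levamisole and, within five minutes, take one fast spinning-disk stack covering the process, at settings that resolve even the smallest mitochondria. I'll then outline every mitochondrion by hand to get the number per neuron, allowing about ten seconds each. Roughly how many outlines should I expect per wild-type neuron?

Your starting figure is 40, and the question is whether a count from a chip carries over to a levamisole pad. That depends on what earns an outline. If you were tracing movement in a movie, your workload would follow the moving fifth, and any effect of the drug on transport would matter directly. You are taking one fast stack and outlining everything in it, at settings that resolve even the smallest mitochondria. Your workload therefore follows the whole population, whatever share happens to be moving.

That population has been built up over the larva's development, and the mounting occupies only the last five minutes or less. Travel within the process cannot change your count, because you image its full length. Only the net exchange with the cell body, or splitting and merging, could do so, and such a short exposure gives little opportunity for these to matter. Mounting individually also means that no worm sits in the drug while you image the other fourteen.

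Given your planning figure, I'm confident in budgeting about 40 outlines per wild-type neuron with the mounting you describe. That is 400 seconds, or roughly seven minutes. At one neuron per worm, allow 100 minutes for the fifteen wild-type animals, and about 13 hours for all eight strains if the others have similar numbers.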